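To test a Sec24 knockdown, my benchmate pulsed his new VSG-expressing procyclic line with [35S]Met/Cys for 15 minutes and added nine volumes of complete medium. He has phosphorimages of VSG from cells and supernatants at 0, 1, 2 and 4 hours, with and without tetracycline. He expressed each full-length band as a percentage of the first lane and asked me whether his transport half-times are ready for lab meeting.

Some procyclic RNAi lines expressing VSG keep incorporating label for as long as 30 minutes after dilution. That hides early loss and inflates half-times, so his values are provisional. The effect is not universal, and hourly lanes cannot exclude it. He should rerun both cultures with cycloheximide already in the chase medium, unless a pilot shows that full-length plus released VSG stays flat without it. For that pilot, he should sample at 0, 5, 10, 20 and 30 minutes, with and without drug, and find the lowest dose that prevents any rise.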